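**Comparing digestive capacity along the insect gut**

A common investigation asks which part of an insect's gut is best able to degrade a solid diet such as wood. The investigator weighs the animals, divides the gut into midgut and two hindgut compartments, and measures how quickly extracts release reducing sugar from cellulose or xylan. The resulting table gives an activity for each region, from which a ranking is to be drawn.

The ranking should count only enzymes that can reach the food. Midgut particles are enclosed by the peritrophic membrane, yet most of that region's activity may reside in the wall outside it. Because hindgut activity is largely luminal, grinding whole segments can reverse the apparent order.

Place each segment in about 100 µL of cold buffer at its luminal pH. Cut it lengthwise, including any peritrophic membrane, and rinse without scraping. Collect fluid and particles apart from the wall before sonicating either. Spin at 20,000 × g for 10 minutes at 4°C and save the supernatant. Wash the pellet with protease inhibitor solution, extract with mild detergent for 10 minutes on ice, and spin again.

Assay both extracts against blanks at the regional pH. Scale each rate to its full extract volume and divide by body mass. Sum the extracts, combine the hindgut compartments, and compare luminal totals, listing walls and individual compartments separately.

Few species have been examined this way. Whole segments remain adequate wherever the measured luminal shares prove similar across regions.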